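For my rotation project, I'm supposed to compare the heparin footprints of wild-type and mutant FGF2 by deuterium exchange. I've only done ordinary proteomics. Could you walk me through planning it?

Plan four states: wild type and mutant, each with and without heparin. Each footprint is the uptake difference between free and bound protein, which accounts for the mutation's own effects. Unlike ordinary proteomics, your label washes off, so everything after labeling must be cold, acidic and fast.

- Get about 300 µg of each protein and a defined heparin fragment, such as dp6, which limits oligomerization. Keep FGF2 cold until needed because it is only marginally stable.

- Build undeuterated pepsin maps for both proteins, searching with nonspecific cleavage. Aim for 90% coverage, including with heparin present.

- Preincubate 20 µM protein with 100 µM fragment, then dilute tenfold into D2O buffer (20 mM HEPES, 150 mM NaCl, pD 7.4) at 20 °C. Measure the mutant's affinity if possible, and add more fragment if its Kd exceeds about 1 µM, since low occupancy mimics a weaker footprint.

- If you must use full-length heparin, start at about five proteins per chain and titrate. Long chains bind several proteins, and even equimolar amounts can make everything look protected and ruin coverage. This may not hold for FGF2, so check each ratio for good coverage and localized protection at 30 seconds.

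- Label for 30 seconds, 5 minutes, 30 minutes and 2 hours in triplicate, interleaving the states.

- Quench to pH 2.5 on ice, digest online and run a 10-minute gradient near 0 °C, with blanks between samples.

Differences above roughly 0.3 to 0.5 Da are convincing when replicates and overlapping peptides agree. Peptides spanning the mutation exchange differently, so compare each with its own free state. Heparin also stabilizes FGF2 overall, so check protection against a heparin-bound crystal structure before calling it a contact.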